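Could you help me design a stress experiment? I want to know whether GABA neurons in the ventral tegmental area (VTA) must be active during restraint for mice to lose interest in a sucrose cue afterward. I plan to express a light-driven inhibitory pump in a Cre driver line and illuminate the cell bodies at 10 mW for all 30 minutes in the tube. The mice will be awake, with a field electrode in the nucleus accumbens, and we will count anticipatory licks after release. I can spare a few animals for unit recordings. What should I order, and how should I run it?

Order eNpHR3.0, since the pump is the choice that matters most. Under your conditions, its effect on accumbens oscillations holds for 30 minutes and is enough to alter later behavior. The effect of the common alternative, eArch3.0, dwindles over one minute for reasons that remain unclear, so using it could make these neurons look less important than they are.

1. Inject a Cre-dependent AAV5 eNpHR3.0 vector into Vgat-Cre mice, 0.5 µL per side, at −3.4 mm AP and ±0.5 mm ML from bregma and 4.5 mm below the brain surface. Give controls a fluorophore-only vector.

2. About four weeks later, implant 200 µm, 0.22 NA fibers and your electrodes. Allow recovery, and finish testing six to eight weeks after injection.

3. Find responsive units in your spare animals with one-second pulses separated by ten seconds. Shuffle the light-on and light-off bins 30,000 times, and accept units whose drop in firing exceeds 95% of the shuffled differences. Passing tells you only that a unit responds.

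4. Test persistence on your own rig, because not every lab gets the same result with these pumps. During restraint, deliver continuous 532 or 561 nm light at 10 mW for 30 minutes. Record light-off periods before and afterward, with the mouse still in the tube.

5. Express each time bin as a percentage of pre-light firing, and compare it with 100% using Bonferroni-corrected one-sample t tests. Examine early, late and post-light bins. Some firing may remain even when suppression is steady.

6. Read accumbens power near 4 Hz only during restraint. Inhibiting these cells lowers it there, but does not in a familiar environment.

If firing creeps back or rebounds, try a shorter light period or validate a different inhibitor. If suppression holds, run the licking experiment with eNpHR3.0, giving the controls identical light.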